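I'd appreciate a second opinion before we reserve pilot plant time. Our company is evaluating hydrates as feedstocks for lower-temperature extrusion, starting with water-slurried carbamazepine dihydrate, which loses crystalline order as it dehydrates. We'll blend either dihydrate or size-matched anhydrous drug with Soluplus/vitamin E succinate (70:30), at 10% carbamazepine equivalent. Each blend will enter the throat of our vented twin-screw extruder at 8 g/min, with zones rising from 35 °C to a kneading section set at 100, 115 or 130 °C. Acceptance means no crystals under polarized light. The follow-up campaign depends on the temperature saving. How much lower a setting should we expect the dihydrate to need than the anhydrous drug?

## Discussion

The saving depends on the drug still being disordered when softened polymer can dissolve it, so I need to follow a particle down the barrel. Carbamazepine dihydrate loses water readily, well below 100 °C. With zones rising from 35 °C, much of that loss should happen during conveying, before intensive mixing.

Would the disorder last? Amorphous carbamazepine has a glass transition around 50 °C and crystallizes easily, especially when warm and humid. A freshly dehydrated particle meets exactly those conditions. Soluplus can inhibit crystallization once intimately mixed with the drug, but neighbouring polymer granules cannot protect a particle's interior. I therefore expect the kneaders to receive mostly anhydrous crystals from either feed.

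Released water might plasticize the polymer, but 10% drug brings only about 1.5% water, some of which will leave through the throat and vent, and vitamin E succinate already softens the matrix. Dehydration could also leave porous, finer crystals or a different polymorph that dissolves faster. That might help a little, though I doubt it would be worth a full 15 °C step.

Then I consider what a pass would mean. A clear dihydrate extrudate could simply reflect ordinary dissolution of a modest drug load in a plasticized polymer, which the anhydrous arm would reveal. If both pass at 100 °C, neither threshold has been located. Very fine crystallites could also escape polarized light and flatter the dihydrate.

My planning figure is no temperature saving, with both feeds most likely passing at the same setting. I am moderately confident, since I am inferring that recrystallization outruns mixing. Before reserving the plant, I would do one short paired run and take material from just ahead of the kneaders for immediate X-ray diffraction. Unless the dihydrate feed is still hydrated or disordered there, I would not base the campaign on a lower temperature.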